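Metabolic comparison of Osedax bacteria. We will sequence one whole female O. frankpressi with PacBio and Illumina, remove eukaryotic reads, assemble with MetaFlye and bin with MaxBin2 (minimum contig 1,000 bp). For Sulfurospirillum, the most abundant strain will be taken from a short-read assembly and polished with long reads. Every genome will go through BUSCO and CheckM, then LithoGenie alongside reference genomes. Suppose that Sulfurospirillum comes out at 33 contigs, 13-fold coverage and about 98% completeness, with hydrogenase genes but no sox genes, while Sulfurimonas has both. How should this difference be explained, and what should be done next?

A gene missing from a binned genome could have been lost during assembly or binning, so the quality of the Sulfurospirillum genome matters. At about 98% completeness, in only 33 contigs and with 13-fold coverage, little should be missing. Completeness is estimated from marker genes and is not a guarantee, but the entire sox system, normally several kilobases of genes, would have to fall within the small unrecovered portion. That is unlikely. The absence also fits the biology, since Sulfurospirillum species typically use hydrogen, formate or organic acids as electron donors and generally lack the Sox pathway, whereas it is characteristic of Sulfurimonas.

The useful next steps concern function. Classify the hydrogenases to identify those used for hydrogen uptake, and compare carbon fixation, organic acid use, sqr and polysulfide reductase genes with the reference genomes. Lacking Sox does not exclude other sulfur metabolism. Then use transcript measurements, or incubations with hydrogen and thiosulfate, to learn which pathways are active on the worm.

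The difference is best explained as a real difference in metabolic capacity. Both bacteria have the potential to use hydrogen, but only Sulfurimonas is equipped to oxidise reduced sulfur compounds through Sox. Sulfurospirillum probably relies more on hydrogen and organic compounds from the decaying bone, suggesting that the two occupy different niches on the same host.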